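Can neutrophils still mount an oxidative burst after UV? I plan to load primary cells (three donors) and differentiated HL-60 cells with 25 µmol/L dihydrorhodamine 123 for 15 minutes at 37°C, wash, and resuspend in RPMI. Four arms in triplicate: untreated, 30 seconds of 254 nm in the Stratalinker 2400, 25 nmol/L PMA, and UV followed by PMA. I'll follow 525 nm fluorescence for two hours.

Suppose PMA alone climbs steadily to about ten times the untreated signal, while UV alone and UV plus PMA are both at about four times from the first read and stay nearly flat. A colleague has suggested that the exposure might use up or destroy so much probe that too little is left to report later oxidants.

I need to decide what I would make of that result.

A fourfold signal that is present at the first read and then stays flat most likely reflects photo-oxidation of the probe during exposure, so it should not be counted as a burst. The question is whether that leaves enough probe. Rhodamine 123 is a stable product, and the PMA arm shows that the same loading can yield at least ten times the untreated signal. Provided the raw readings bear out those ratios, UV has converted at most roughly a third of the demonstrated capacity.

Exhaustion would therefore require nearly all the remainder to become nonfluorescent products. The exposure, roughly 0.1 J/cm², amounts to something like ten absorbed photons per molecule or fewer. That can drive an easy oxidation, but destruction would need to be very efficient, and rhodamine itself is fairly photostable. Partial loss would also leave a smaller rise after PMA, whereas these curves show none. The colleague's explanation is unlikely.

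The missing response could instead reflect general cell injury rather than a specific effect on NADPH oxidase. This is a heavy UVC dose, and the signal requires intact cells, protein kinase C signalling, oxidase assembly and peroxidase activity. That limits any claim about mechanism, although acutely damaged cells would still be cells that cannot respond.

The likeliest reading is that this exposure has largely abolished the PMA-triggered burst as reported by dihydrorhodamine, with the fourfold offset arising photochemically. Adding hydrogen peroxide and horseradish peroxidase at the end should raise the signal in the UV wells, confirming that usable probe remains. A viability stain would show whether the cells are dead or alive but unresponsive, and a direct superoxide assay would be needed before attributing the defect to the oxidase itself.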